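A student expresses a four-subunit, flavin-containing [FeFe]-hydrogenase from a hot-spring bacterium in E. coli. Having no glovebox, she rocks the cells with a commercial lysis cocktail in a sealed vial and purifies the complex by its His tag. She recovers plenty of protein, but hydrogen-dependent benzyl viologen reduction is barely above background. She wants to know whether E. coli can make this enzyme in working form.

Start from what produces the signal:

Measured activity per milligram = intrinsic activity × purity × fraction matured × fraction surviving preparation.

Nickel resin binds the tag whether or not the enzyme works, so yield cannot separate the last two factors. Detergent lysis can cut survival to a few percent, which looks exactly like failed maturation.

She must therefore change extraction while holding expression constant. She should resuspend cells in nitrogen-saturated 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, then sonicate in 5-second pulses below 10 °C. Flushing the pellet, suspension and extract with argon can provide enough protection, so oxygen is a poor reason to retain detergent.

If specific activity rises after repurification, the cells were making working enzyme all along. The evidence covers one enzyme and cannot separate detergent damage from oxidation or cofactor loss, so she should adopt the buffer and sonication together.

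Survival reportedly depends on fresh dithionite for some hydrogenases. After checking resin compatibility, she should compare buffers with and without it.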